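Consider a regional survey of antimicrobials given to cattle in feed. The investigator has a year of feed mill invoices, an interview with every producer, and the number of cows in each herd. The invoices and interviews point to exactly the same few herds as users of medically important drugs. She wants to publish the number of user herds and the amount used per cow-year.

**Question 1. Does the agreement show that she has found every user?**

It does not. Premixes sold directly by veterinarians never appear on mill invoices, and producers may omit them, perhaps because a short outbreak treatment is forgotten. Both sources can thus miss the same herds, possibly about half of all users. Unless mills are the only suppliers, she can claim only "at least N herds," and should explain why.

**Question 2. How should she establish the count?**

Above all, she needs prescriptions and sales records from every practice serving each herd, including handwritten prescriptions and earlier ones still in force. She should also ask producers about outbreaks and veterinary products added to feed or milk.

She then assigns each prescription to a mill delivery, a veterinary sale or no purchase, calling none unfilled before searching the veterinary sales. She also works backwards from deliveries, since some lack prescriptions. Any herd with a purchase or reported use counts, and unfilled prescriptions are listed separately.

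**Question 3. How should she calculate and interpret the amounts?**

Grams of drug equal kilograms of feed × mg/kg ÷ 1000. Where feed quantity is missing, she uses animals × treatment days × daily intake. Default daily intakes are 2% of body weight for total dry matter, 2 kg for calf feed, and 15 g of milk replacer powder per kilogram of body weight. She checks that the days are not simply the prescription's validity period, establishes whether animal numbers mean those present or those raised annually, and asks producers to fill gaps. She prorates to the survey period and divides by cow-years.

She compares sources using Lin's concordance coefficient and Bland–Altman plots, treating medically important drugs separately because ionophores dominate totals and conceal the shortfall. Purchases do not prove administration, and prescriptions miss drugs sold without one. The shortfall's size rests on little evidence, so she must measure her own and cannot just double her results.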